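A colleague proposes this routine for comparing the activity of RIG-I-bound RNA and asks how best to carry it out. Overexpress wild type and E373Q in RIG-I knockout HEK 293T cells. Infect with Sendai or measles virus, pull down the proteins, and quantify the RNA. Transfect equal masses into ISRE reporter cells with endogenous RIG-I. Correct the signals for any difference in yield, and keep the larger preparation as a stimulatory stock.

The last step needs changing. E373Q will yield about three times more RNA, but its signal will be near background, so it makes a poor stock and a yield correction is uninformative. Host RNA probably replaces viral RNA on the mutant, with suppressed infection and dilution also possible.

Include a GFP pulldown for background, and assay 250 ng on 2.5×10^5 cells per well of a 24-well plate for 24 hours. Replace the arithmetic correction with a real dilution series of wild-type RNA, brought to 250 ng with uninfected-cell RNA. If the yield-matched dilution stimulates and the mutant RNA does not, dilution is not enough to explain the gap. Test inhibition by mixing the pulldowns.

Add viral RT-qPCR of inputs and protein-normalized pulldowns. Lower mutant input suggests suppressed infection, whereas lower recovery from equal inputs shows reduced capture. Equal capture leaves dilution, inhibition or non-stimulatory viral RNA.

Proceed with these additions, and bank the wild-type RNA as the stock.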